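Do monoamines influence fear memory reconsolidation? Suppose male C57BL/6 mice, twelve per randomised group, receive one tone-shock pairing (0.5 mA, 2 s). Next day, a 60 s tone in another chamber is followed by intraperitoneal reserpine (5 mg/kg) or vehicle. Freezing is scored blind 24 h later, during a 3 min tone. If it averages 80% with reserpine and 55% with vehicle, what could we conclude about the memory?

My first question is what the observer is scoring. Freezing is the absence of movement apart from breathing, so it measures fear only if the mouse is otherwise able and inclined to move. Reserpine blocks vesicular monoamine transport essentially irreversibly, and the depletion lasts for days. At 5 mg/kg, I would expect marked akinesia, drooping eyelids and hypothermia at 24 hours, just when the test occurs.

Could that account for the whole difference? Vehicle mice move for 45% of the tone, and treated mice for 20%. Reserpine would only need to remove a little over half of the remaining movement, which is well within what I would expect from this dose. Blind scoring cannot correct that, and the immobility could even conceal a weakened memory.

I also wonder whether any effect depends on retrieval. Without a group given reserpine but no reminder, I cannot separate reconsolidation from a lasting drug effect, and here such an effect is very likely.

So I could not conclude that the memory was strengthened, or even changed. My likeliest reading of 80% versus 55% is motor suppression. I would check pre-tone immobility, expecting it to be high already, although subtracting it would not rescue the comparison so near the ceiling. I would then repeat the experiment with no-reminder and unshocked reserpine groups, testing only once locomotion, temperature and weight have recovered, which may take a couple of weeks or more. A lower dose or short-acting monoamine antagonists would make the question easier to answer.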